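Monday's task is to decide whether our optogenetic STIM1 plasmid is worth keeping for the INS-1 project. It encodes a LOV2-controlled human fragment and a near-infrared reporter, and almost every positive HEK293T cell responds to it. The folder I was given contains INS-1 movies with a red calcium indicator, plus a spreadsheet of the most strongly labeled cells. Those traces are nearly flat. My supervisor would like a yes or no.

I cannot say no from that spreadsheet. The fragment borrows the host's Orai, and high expression can reduce its effect, so the best responders may never have been outlined. That behavior is known from HIT-T15. Whether INS-1 shares it is something I must check, and HEK293T cannot tell me.

My priority is to reopen the movies and include everything down to barely labeled cells, responsive or otherwise. I will take F0 from frames before illumination, compute (F − F0)/F0 near 100 seconds, and graph it against labeling intensity, with a two-sided correlation test.

Could bright cells simply start high? I will graph their resting signal too, and examine nuclear NFAT in a dish fixed in darkness.

If dim cells do better, I will compare our plasmid with one carrying human Orai1 on the same transcript. I am looking for restored responses in bright cells and little remaining dependence on expression. They need not overtake the dim ones. That outcome would make my answer yes, with added channel or less actuator.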